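A tool that touches a living system can change the quantity it reports.

Neuroscientists watch neurons fire by making them produce a fluorescent calcium sensor. In the mouse dentate gyrus, heavy expression of a slow sensor makes the cells more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Cardiologists pace cultured heart cells electrically to compare them at one rate. Pacing can hide genetic differences in beat duration, probably because each stimulus arrives before differences in starting voltage develop. In both cases, even the controls are treated.

Exercise.

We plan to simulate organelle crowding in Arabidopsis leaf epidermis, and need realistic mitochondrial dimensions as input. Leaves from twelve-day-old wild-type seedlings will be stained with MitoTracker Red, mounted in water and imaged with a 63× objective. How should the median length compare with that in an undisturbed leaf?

Solution. Every measured organelle will have been exposed to the means of seeing it, so any response will be built into the baseline. The dye corresponds to the sensor or the pacing pulse, and length to firing or beat duration.

The analogy cannot supply a direction. That comes from limited evidence in Arabidopsis, where stained mitochondria look longer than those marked by a fluorescent protein, for reasons still unproven. Expect an overestimate, and a simulation filled with overlong organelles.

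Take the input lengths from unstained plants stably expressing a matrix-targeted fluorescent protein, keeping cell layer and light history constant. As the calcium sensor shows, encoded markers can interfere too, so confirm the values with an outer membrane reporter. Label any dye measurements as lengths of stained mitochondria that may exceed native length.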